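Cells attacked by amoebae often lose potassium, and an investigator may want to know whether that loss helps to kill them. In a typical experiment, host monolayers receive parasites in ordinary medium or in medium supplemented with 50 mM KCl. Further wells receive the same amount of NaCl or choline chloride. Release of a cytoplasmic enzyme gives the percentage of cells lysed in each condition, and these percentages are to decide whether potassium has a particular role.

One concentration may not settle the question, because sodium and choline salts can themselves block most amoebic killing at 50 mM. Whether they act osmotically or on channels is unsettled. When protection approaches its ceiling, salts that differ severalfold in potency look alike. Selectivity must therefore be judged by how much of each salt is needed.

Prepare twofold series of all three salts, from about 1.5 to 50 mM added, with a no-addition reference. Record basal potassium, usually about 5 mM. Include potassium sulfate at half the molarity, which supplies equal potassium without chloride.

Add the salts immediately before the parasites and measure lysis at about one hour. Run parasite-free wells at every dose of every salt, subtract their release, and exclude doses that injure cells. Set killing without added salt to 100% and fit each series to:

killing = B + (100 − B)/(1 + (c/IC50)^h)

Here c is the added cation concentration, B is the lower plateau, h is the slope, and IC50 is the concentration giving half-maximal protection. Report plateaus and confidence intervals.

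Now divide each control's IC50 by that of KCl. Ratios reliably above one, with similar potency for the two potassium salts, support selectivity even if everything protects at the top dose. For single-dose follow-up, work where the curves separate most. With similarly shaped curves, this is near the geometric mean of the IC50s for KCl and the strongest control.

Because salts also reach the parasite, test the host's role by silencing its channels, or by applying blockers and washing before challenge. Confirm that potassium loss precedes lysis. Thallium flux can reveal whether control salts also suppress channel activation.

The evidence is limited to immortalized cells and one parasite, so repeat the titration with both controls in each cell type. Other death triggers may require much more potassium, and the controls may be inert there.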